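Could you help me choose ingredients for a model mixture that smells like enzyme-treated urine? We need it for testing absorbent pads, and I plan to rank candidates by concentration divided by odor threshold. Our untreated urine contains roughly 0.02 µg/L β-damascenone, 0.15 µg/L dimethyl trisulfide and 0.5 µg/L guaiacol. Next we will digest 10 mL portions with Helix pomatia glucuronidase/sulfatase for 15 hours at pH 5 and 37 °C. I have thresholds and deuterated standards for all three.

A quick ranking could misplace damascenone and dimethyl trisulfide by relying on extrapolated concentrations. It is natural to increase only the guaiacol standard, since only guaiacol has an obvious conjugation site, but digestion can raise the other two more than tenfold as well.

Calculate each spike as untreated concentration × urine volume × expected increase. Allow roughly 30-fold for damascenone, 16-fold for the trisulfide and 600-fold for guaiacol. Your portions therefore need about 6 ng, 24 ng and 3 µg, respectively, added once digestion ends.

Those multipliers are provisional, particularly for damascenone, and people differ enormously. Try several individual urines and move each spike toward equality with its analyte. Accept analyte-to-standard ratios within a calibration of 1:5 to 5:1, and repeat the rest with different spikes. Recheck peak purity too, because digestion can introduce compounds that overlap trace peaks.

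Then divide each median treated concentration by its threshold and rank the quotients. Blend the compounds scoring above one at their treated concentrations, and have assessors compare the blend with a real digest.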